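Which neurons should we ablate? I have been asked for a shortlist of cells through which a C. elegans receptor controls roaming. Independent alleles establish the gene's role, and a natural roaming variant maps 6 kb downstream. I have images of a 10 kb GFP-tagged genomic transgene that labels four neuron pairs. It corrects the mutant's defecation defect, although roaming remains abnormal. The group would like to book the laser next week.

I cannot choose cells from a reporter that leaves roaming unrescued, because the relevant neurons may be dark. Adding the mapped site may not suffice, since mapping misses enhancers that strains share. I will first co-inject overlapping fosmids, about 10 ng/µL each, covering 25–40 kb on either side, with single-fosmid, compact-construct and marker-only controls. That range rests on one locus, so I may need more. Once roaming is restored, I will trim, tag the receptor, confirm that the tagged version still rescues and draw my candidates from its expression.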